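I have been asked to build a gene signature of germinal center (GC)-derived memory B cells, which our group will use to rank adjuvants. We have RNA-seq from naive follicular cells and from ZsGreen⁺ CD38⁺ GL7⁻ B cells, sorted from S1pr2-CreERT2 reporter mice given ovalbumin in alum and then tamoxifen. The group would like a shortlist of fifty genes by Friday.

My signature can only be as specific as that sort. This driver also labels activated cells that bypass GCs, however late tamoxifen comes, so perhaps half the sequenced memory cells belong to a transcriptionally different population. I could end up rewarding adjuvants for GC-independent memory. Friday's list must therefore be called a mixed memory signature.

Resorting on IgM⁻ IgD⁻ would omit the large unswitched share of GC progeny, and ovalbumin bait might worsen contamination. I need a division record, which means crossing in Vav-tTA and Col1a1-tetO-H2B-mCherry.

I will inject 2 mg doxycycline intraperitoneally on day 6, continue with 1 g/L in 5% sucrose water for six days, gavage tamoxifen on day 9, and sort on day 15. Using each animal's follicular and GC cells as high and low standards, I will sequence both mCherry fractions of green memory. Genes enriched in the low, predominantly GC-derived fraction become my candidates.

Labs disagree on this separation, so I should first confirm that my low fraction carries more somatic mutations.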